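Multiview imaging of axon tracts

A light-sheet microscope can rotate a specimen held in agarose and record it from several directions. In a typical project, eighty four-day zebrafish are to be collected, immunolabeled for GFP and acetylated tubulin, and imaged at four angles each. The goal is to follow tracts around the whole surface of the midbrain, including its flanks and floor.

Rotation still leaves eyes and jaw in the light path, and dissecting eighty paraformaldehyde-fixed heads takes most of a day. Isolate the brains together instead. Following anesthesia, fix for several hours in 2% trichloroacetic acid in phosphate-buffered saline (PBS) with 1% Triton X-100. Rinse, give 10–20 minutes in collagenase at 1 mg/mL in PBS, and wash as soon as the bodies loosen. Swirl lightly and gather the released brains for labeling. This fixative suits both markers but compromises some others, along with transmitted-light detail. Support is only qualitative, so inspect tract continuity in a trial batch.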